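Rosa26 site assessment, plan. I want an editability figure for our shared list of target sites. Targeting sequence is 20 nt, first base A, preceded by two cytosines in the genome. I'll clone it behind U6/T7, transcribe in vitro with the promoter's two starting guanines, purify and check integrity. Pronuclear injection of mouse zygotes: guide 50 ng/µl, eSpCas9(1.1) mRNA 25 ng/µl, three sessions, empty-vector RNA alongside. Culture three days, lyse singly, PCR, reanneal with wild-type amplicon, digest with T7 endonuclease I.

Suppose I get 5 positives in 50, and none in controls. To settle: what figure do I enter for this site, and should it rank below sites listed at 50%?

The T7 promoter does more than start transcription: it leaves two guanines on the guide. Because the genome has CC at those positions, the product carries a 22 nt spacer with an unpaired 5′ GG. Wild-type Cas9 usually tolerates this. However, eSpCas9(1.1) gains specificity through weakened contacts with the displaced DNA strand, and 5′ extensions often reduce its activity severalfold or nearly abolish it. That is enough to turn a 50% site into a 10% result. Neither the integrity check nor the empty-vector control would reveal it.

The T7 endonuclease assay can also miss low-level mosaicism and some single-base indels. Adding wild-type amplicon exposes uniformly mutant embryos, though it dilutes rare alleles. These losses are unlikely to explain a fivefold gap alone.

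The 10% (5/50) should therefore be recorded only as the result for eSpCas9(1.1) with a GG-extended guide. The site's editability should be entered as undetermined, and it should not rank below the 50% sites on this evidence. Its true figure is probably higher. To obtain it, repeat with a synthetic or ribozyme-processed guide carrying exactly the 20 nt sequence, or use wild-type Cas9, matching the nuclease and assay used for the other entries.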